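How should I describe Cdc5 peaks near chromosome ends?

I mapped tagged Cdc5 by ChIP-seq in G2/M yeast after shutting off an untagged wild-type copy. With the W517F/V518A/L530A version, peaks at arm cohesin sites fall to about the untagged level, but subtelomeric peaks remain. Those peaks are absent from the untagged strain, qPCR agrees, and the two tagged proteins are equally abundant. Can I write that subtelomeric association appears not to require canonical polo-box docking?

Yes, that is a reasonable reading. Leftover signal is suspect when the mutant changes only the phosphate pincer, H641A/K643M. That protein keeps an intact peptide-binding cleft and half or more of its signal at cohesin sites, so its persistence is poor evidence for another recruitment route.

Your allele already disrupts the cleft, including the conserved tryptophan. The loss of your arm peaks also shows that docking at cohesin has failed in the very cells where the subtelomeric peaks survive. You have no need to build a stronger mutant.

Go ahead with the ordinary quantification. Using your qPCR ChIP/input values, calculate (mutant − untagged)/(wild type − untagged) for each locus, and plot arm and subtelomeric sites side by side. Include the blot showing equal protein levels.

You could write, "Subtelomeric association persists after disruption of the polo-box peptide-binding cleft, consistent with a distinct mode of recruitment." Leave the mechanism open, since these data do not identify what holds Cdc5 there or exclude a role for another surface of the domain.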